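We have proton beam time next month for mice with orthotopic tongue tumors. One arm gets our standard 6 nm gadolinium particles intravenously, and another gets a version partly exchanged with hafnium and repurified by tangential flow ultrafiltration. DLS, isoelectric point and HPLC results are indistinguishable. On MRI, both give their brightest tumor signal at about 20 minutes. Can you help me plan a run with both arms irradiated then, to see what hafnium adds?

First find out when each version leaves the blood. Two particles can peak in tumor together while one circulates far longer, potentially sensitizing healthy mouth tissue. MRI brightness also depends on gadolinium per particle, which you changed. Your bench results cannot settle this, since DLS may hide a 1–2 nm increase just where kidney filtration falls steeply.

Begin with paired Taylor dispersion runs using ICP-MS detection. Separate fragments with a sum-of-Gaussians fit, then use each peak's mean time t and variance σ², with capillary radius r, to get D = r²t/(24σ²). Thermal energy kT and viscosity η give the diameter, kT/(3πηD).

Regardless of size, follow both versions at the treatment dose, taking at least three mice at each of 20 minutes, 1, 4 and 24 hours and 7 days. Measure gadolinium and hafnium in blood, tumor, oral tissues, kidney, liver and spleen. Book each arm for when tumor metal persists after blood and oral levels have dropped. If those times differ, add matched-interval arms before crediting hafnium. This concern rests on little evidence, and your curves will test it.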